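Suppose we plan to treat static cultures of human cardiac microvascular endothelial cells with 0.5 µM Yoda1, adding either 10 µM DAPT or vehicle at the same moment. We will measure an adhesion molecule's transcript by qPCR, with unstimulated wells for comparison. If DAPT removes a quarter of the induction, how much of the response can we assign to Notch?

Work forward from the stimulus. Yoda1 activates Piezo1 and produces a calcium signal, C. The transcript response, R, may depend on C both through Notch activity, N, and by other routes, so R = f(C, N).

Assigning the lost quarter to N requires C to stay fixed. Under these conditions, however, DAPT lowers C by roughly 30%, a figure based on limited evidence. Both inputs move. Because f need not be proportional, subtracting percentages cannot separate them.

It follows that you must measure C. Record fura-2 signals with each inhibitor and its vehicle, with and without Yoda1, matching your qPCR doses and timing. Take C as the area under the baseline-subtracted 340/380 ratio.

It also follows that you need to lower N while sparing C. In these cells, 5 µM GI254023X, an ADAM10 inhibitor, suppresses Notch1 cleavage with no detectable calcium change. Verify both properties in your cultures.

If DAPT lowers C, credit the pathway only when the calcium-sparing blocker also lowers R. If DAPT alone lowers R, call the result inconclusive.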